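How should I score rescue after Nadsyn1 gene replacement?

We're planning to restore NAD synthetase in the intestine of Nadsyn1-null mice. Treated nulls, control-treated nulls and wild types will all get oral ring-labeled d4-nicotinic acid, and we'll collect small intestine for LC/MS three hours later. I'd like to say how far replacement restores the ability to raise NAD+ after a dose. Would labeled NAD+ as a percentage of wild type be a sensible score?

That score could greatly exaggerate the benefit. Null intestine already responds to this challenge, reaching nearly the total NAD+ of dosed wild types, but its increase is unlabeled. Your score would treat those animals as nonresponders, and a switch from unlabeled to labeled NAD+ would look like a gain in amount.

1. Split each of your three groups into d4-NA and saline arms. This is the most important change, as each group needs its own baseline.
2. Gavage the tracer in saline, starting at the molar equivalent of 400 mg/kg nicotinamide riboside (NR). Freeze the small intestine at three hours.
3. Grind it at 50 mg/mL in ice-cold 50% methanol. Combine 600 µL with 600 µL chloroform and spin at 13,000×g for 10 minutes at 4 °C. Repeat on the aqueous layer, then dry that layer, dissolve it in water and filter.
4. Use standard curves to quantify NAD+, nicotinic acid riboside (NAR), NR and nicotinamide per tissue mass. Record M+0 through M+4 and correct for natural abundance. NAD+ that keeps the ring appears at M+3 or M+4, chiefly M+3 in wild types.
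5. In each group, calculate Δ = mean(dosed) − mean(saline), with confidence intervals, for unlabeled, labeled and total NAD+.

An unchanged total means no detectable expansion. Where the increase is mostly labeled, counting label describes it adequately. Where it is mostly unlabeled, give the pool sizes and look at the other metabolites. More labeled NAR and more unlabeled NR, with nicotinamide staying unlabeled, support a swap of the riboside's base. Otherwise, leave the route open. BST1 might make that swap, but credit it only if deleting it in the nulls eliminates the rise.

For your rescue claim, compare Δtotal between treated and control-treated nulls, and show the labeled increase beside it as the measure of restored ring incorporation.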